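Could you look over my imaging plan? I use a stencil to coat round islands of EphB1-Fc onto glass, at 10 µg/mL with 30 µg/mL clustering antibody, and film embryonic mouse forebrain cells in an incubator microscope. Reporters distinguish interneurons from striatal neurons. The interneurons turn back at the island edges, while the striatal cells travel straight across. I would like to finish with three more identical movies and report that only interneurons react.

Add islands coated at 50 µg/mL with 80 µg/mL antibody, and film them beside your current ones. Halting a cell can take more protein than turning one away, so identical repeats could keep missing a striatal stop response. Give each dose an Fc-only control matched in molarity and antibody, then compare speeds on and off the islands for each cell type. Look for striatal cells that enter and stall while interneurons still retreat. These amounts are borrowed from stripe coatings, so treat the fivefold increase as a starting point for your surface.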